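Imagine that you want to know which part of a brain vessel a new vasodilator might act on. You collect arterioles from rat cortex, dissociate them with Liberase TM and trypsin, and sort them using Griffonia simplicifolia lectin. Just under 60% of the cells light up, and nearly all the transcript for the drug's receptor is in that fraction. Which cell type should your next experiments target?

Your best candidate is smooth muscle. Mouse brain experience suggests endothelium, but in these rat digests the lectin labels vascular smooth muscle and leaves CD31-positive endothelium dark. Borrow the mouse interpretation and you could spend months studying the wrong cell.

Results differ among laboratories, so check before committing. Stain with lectin and anti-CD31 together, and look for separate populations. Then sort lectin-positive cells lacking CD31 and the myeloid marker CD11b, confirm Acta2 and Myh11 enrichment, and measure your receptor again. Until then, call them presumptive smooth muscle.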